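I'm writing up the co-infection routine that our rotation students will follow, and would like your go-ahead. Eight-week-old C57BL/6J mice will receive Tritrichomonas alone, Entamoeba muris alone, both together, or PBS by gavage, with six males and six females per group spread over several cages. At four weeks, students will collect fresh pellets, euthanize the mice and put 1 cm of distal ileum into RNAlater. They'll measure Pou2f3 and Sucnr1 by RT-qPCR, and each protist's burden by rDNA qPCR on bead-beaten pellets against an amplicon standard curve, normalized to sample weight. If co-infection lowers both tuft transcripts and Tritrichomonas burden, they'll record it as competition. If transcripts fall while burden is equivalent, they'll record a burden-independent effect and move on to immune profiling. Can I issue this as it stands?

My first thought is that protists given by gavage can pass between mice through faeces. Provided cages are kept to one treatment, though, running both qPCRs on every animal will expose stray colonization or a failed inoculum. Both sexes and several cages are represented, and the single infections give the right comparisons. Pou2f3 and Sucnr1 are reasonable readouts of tuft cell abundance, and RNAlater will protect a piece of ileum that small. Unknown rDNA copy number prevents absolute cell counts, but that alone does not spoil a comparison of the same organism between groups.

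What does the DNA in a pellet represent, though? Tritrichomonas lives mainly in the caecum and colon, and its active trophozoites release the succinate that stimulates ileal tuft cells. A trophozoite can stay there and keep fermenting, be shed, die, or round up into a much less active pseudocyst. Bead beating opens all these forms, and qPCR counts their DNA alike. Neither the standard curve nor the weight correction separates them.

That matters most for the second decision rule. If Entamoeba competed for food and pushed Tritrichomonas towards dormancy or shedding, the active population could shrink while pellet DNA stayed similar. Succinate and tuft transcripts could then fall, and the students would record a burden-independent effect and begin immune profiling when the cause was fewer active protists. I do not know that this happens, but the routine cannot distinguish it from the conclusion it tells them to draw. The first rule is safer, since falling DNA and transcripts are at least consistent with competition.

Can I close the gap cheaply? The mice are already being opened, and motile trichomonads are easy to recognize in fresh caecal contents. It has to be done that day, because motility cannot be scored from frozen material.

I would not issue it unchanged, and I am fairly confident of that. I would add a haemocytometer count of motile trophozoites and rounded forms from weighed, fresh caecal contents, and allow a burden-independent call only when trophozoite numbers are also equivalent within a preset margin. With that amendment, it has my go-ahead.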